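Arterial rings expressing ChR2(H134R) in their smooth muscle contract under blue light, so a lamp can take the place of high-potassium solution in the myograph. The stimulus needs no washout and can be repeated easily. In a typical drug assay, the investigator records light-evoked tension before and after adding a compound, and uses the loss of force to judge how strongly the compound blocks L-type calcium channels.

The result depends heavily on brightness. Dim light contracts the ring by opening native channels through depolarization. Bright light gives almost full force even with L-type channels blocked, apparently because calcium enters through ChR2 itself, although this route is inferred from pharmacology. Maximizing force therefore makes good blockers look weak.

To set the lamp, measure 470 nm irradiance at the tissue. Record plateau tension during seven-minute exposures from 0.01 to 7 mW/mm², with closely spaced points below 0.2. Repeat in 1 µM nifedipine, which should nearly abolish KCl contraction. Fit both curves to T = Tmax/[1 + (EL50/I)^s], where I is intensity, EL50 is half-maximal intensity, and s is slope. Find the highest intensity at which 1 − T(blocked)/T(control) is at least 0.95, and work below it, even if that sacrifices about two-thirds of the force. Because ChR2 also conducts protons and can alkalinize cells, exceed 0.1 mW/mm² only after verifying stable intracellular pH.

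Screen on fresh rings with a nifedipine control, and confirm hits by recording calcium currents. Recalibrate for each vessel type, mouse line, and rig.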